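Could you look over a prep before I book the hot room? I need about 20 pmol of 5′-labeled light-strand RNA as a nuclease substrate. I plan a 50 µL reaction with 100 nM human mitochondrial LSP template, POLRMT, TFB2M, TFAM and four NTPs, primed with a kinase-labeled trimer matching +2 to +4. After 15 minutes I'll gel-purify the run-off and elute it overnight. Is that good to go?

Every useful molecule in this prep has to grow from one very short oligonucleotide, and you seem to have chosen it by how it pairs. Polymerases can be choosy among such primers even when all of them match the template. If yours is disfavored, the label stays in the starting material, and any RNA begun without it is useless to you.

You have 5 pmol of template. At a healthy 5–10 transcripts each, that makes 25–50 pmol before purification losses, which leaves little margin. Unfortunately, the +2 to +4 trimer is a poor primer at LSP, even though its last base reaches past the three identical ones and appears to fix the register. Nobody has established the reason or the size of the penalty, but you could well fall short.

Change to the +1 to +3 trimer, and phosphorylate its 5′ end with label as planned. Being all one base doesn't stop it from giving specific, full-length product. The slippage you may have been guarding against belongs to the dinucleotide, which also makes a dead-end trimer. Run a small pilot to find where more primer stops raising yield, multiply total primer by the fraction of lane counts in the run-off, and scale the prep from that figure.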